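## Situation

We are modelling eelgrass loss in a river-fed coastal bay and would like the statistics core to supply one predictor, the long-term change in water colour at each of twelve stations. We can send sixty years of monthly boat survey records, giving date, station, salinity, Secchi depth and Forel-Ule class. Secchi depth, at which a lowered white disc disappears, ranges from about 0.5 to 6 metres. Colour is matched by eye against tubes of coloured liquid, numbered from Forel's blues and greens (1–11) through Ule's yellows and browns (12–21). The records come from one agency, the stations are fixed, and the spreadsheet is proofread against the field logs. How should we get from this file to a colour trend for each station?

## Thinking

The simplest route is to regress Forel-Ule class on year and season at each station. The classes are ordered but unevenly spaced in hue, which calls for an ordinal model. Fixed stations and proofreading remove relocation and transcription as likely sources of false trends, leaving the physical measurement to examine.

A visible seabed could make eelgrass loss itself change the colour. However, wherever a white disc disappears before reaching bottom, the darker bed should contribute little, so this is unlikely to dominate.

The disc also has a second role, since colour is conventionally judged over it at half the Secchi depth. That is general practice rather than something the file establishes. The background would then lie between 0.25 and 3 metres down. Scaling depth to visibility roughly standardises the disc's contribution, but the reading still combines dissolved colour with particle effects. This would undermine a claim about dissolved organic matter, yet the requested predictor is simply water colour. Adjusting for Secchi depth or salinity would remove real changes in clarity and river influence that may be harming eelgrass, so neither belongs in the main trend.

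The tubes are harder to dismiss. They hold metal salt solutions that can age, and one set is unlikely to have served for sixty years. The scale also joins two ranges. If early crews carried only Forel's tubes, brown water could have scored no higher than 11, and adding Ule's would create apparent browning. A river-fed bay with half-metre visibility very probably produces such water. One agency would spread any equipment change across all stations, and faithful transcription would preserve it. This is an unconfirmed risk, but the file can test it.

Before fitting, plot raw classes by date, highlighting low-salinity, low-Secchi visits, and check any early ceiling at 11 or bay-wide step against the agency's equipment records. Then fit a seasonal ordinal model with station-specific trends and serial correlation, treating readings of 11 from any restricted period as “11 or higher” and allowing offsets for confirmed replacements. Supply each station's trend with its uncertainty.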